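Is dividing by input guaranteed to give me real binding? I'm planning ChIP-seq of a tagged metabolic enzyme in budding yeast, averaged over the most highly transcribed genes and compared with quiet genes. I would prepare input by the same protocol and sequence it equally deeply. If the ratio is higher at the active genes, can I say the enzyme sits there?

No. Without input, uneven starting chromatin can pass for binding, so do make it. But input cannot capture bias added during immunoprecipitation, and at highly transcribed yeast genes even mock ChIP can exceed it. Plot ChIP and input separately for both gene sets, check that an input dip isn't lifting the ratio, and compare non-duplicate ChIP reads per non-duplicate input read. IgG helps but can miss these artifacts. Run the same antibody on an untagged strain, and claim occupancy only if the enrichment disappears there or an independent assay confirms it.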